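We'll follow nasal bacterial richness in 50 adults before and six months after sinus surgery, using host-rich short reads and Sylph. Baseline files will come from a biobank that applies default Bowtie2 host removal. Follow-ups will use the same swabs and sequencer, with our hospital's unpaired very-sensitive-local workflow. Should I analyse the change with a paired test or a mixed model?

Either would inherit the same difficulty, which is that a processing choice changes exactly when your exposure does. If that choice governs which weak signals remain detectable, its effect appears in every participant, and no statistical test can separate it from a real change.

Here all the postoperative samples get the more aggressive host filter. Rare species are likely to drop out, perhaps because their reads are mistaken for human, or perhaps because some were false calls from human reads all along. You could conclude, with an excellent P value, that surgery depletes the nose.

Unpaired very-sensitive-local filtering alone can reduce nasal Sylph richness to about a third. A small Bray-Curtis distance won't exclude this, since the abundant species stay put.

Reprocess both visits from equivalent inputs. If the biobank can't supply raw reads, first apply its exact cleaning to your raw follow-ups. Then make two versions of everything against T2T-CHM13, default end-to-end and unpaired very-sensitive-local, keeping only intact surviving pairs. Profile identically and measure each sample's fractional loss. Fit a mixed model with visit as a fixed effect and participant as a random effect, once under each filter, and report whether the change holds in both.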